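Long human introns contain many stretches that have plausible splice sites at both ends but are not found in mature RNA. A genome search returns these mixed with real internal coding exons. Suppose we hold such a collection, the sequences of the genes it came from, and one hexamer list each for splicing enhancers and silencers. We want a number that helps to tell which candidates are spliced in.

Begin with the fraction of a candidate's positions covered by one list, De, counting each position once. It reflects both regional base composition and any features associated with being an exon. De alone confounds the two, so a pseudo-exon in a favorable region can outrank a real exon elsewhere.

A pseudo-exon is just a piece of intron, so its De should approximate the coverage of its own pooled flanks, Di. At real exons, enhancers are raised inside and lowered outside, and silencers show the reverse. Subtracting Di thus removes shared background and captures signal from both places. Silencers benefit most.

Dividing by the larger coverage makes the difference relative and bounds it between −1 and 1:

Score = (De − Di) / max(De, Di).

We define it as zero when neither region has matches.

Splice signals impose their own composition, so we exclude 3 nucleotides at each exon end, 20 before the exon and 6 after it, and use the next 100 on each side.

Exons should then tend positive for enhancers and negative for silencers, with pseudo-exons near zero. Antisense Alu copies break the assumption of shared background, being inherently silencer-poor, and require Alu pseudo-exon controls.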